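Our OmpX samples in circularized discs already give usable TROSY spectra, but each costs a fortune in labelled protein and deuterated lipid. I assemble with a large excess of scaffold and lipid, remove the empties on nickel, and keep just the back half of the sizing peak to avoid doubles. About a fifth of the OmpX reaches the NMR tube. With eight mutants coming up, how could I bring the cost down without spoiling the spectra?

Your biggest avoidable loss is probably the half peak you discard, since a large scaffold excess should already make doubles rare.

1. Compare TROSY spectra of the front and back halves. If shifts and linewidths match, pool all but the leading edge, which could nearly double recovery.
2. Using unlabelled OmpX and ordinary lipid, try four, six and ten scaffolds per OmpX, tracking losses at each step. Choose the lowest excess that keeps the peak unchanged, since empties waste most of your lipid.
3. Try protonated lipid for amide TROSY, where the penalty is usually modest. Save deuterated lipid for NOESY and methyl work.
4. Use a Shigemi or 3 mm tube, and omit carbon labelling for fingerprints.

Validate the cheaper protocol on wild type before committing the mutants.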